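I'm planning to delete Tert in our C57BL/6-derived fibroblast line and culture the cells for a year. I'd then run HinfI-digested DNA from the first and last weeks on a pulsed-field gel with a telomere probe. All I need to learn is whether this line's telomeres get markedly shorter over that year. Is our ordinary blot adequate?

It is. HinfI fragments from such cells average roughly 10 kb more than the sequenced median repeat tract, which matters if you want absolute repeat lengths or intend to call the telomeres human-length. Those aims need sequencing. Yours concerns a large drop within a single line, and blots show that well.

Put equal amounts of intact, fully digested DNA from both dates side by side, analyze the lanes identically, and confirm with a repeat run. Use your ordinary blot, and read a clear downward shift as shortening.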